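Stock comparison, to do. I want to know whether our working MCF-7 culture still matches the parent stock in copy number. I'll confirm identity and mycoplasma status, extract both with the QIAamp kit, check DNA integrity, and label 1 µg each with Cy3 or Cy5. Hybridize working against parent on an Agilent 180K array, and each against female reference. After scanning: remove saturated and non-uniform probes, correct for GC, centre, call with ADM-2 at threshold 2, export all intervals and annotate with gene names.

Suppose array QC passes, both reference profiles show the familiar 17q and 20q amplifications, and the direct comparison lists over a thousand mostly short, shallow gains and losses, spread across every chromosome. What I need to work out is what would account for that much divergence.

Think of a DNA fragment present equally in both cultures. It is extracted in separate tubes, copied with different dyes, hybridized, washed and scanned. Each step nudges its ratio away from zero, and neighbouring fragments can shift together even after GC correction.

ADM-2 then asks whether that shift exceeds about two standard errors. Roughly 5% of independent measurements would do so by chance, which is around 8,000 of 180,000 probes. That isn't an exact prediction of interval counts, but it easily supplies a thousand calls without a size or amplitude filter. Passing QC and seeing the large 17q and 20q amplifications doesn't validate such marginal calls.

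MCF-7 does drift, and subclones can give shallow changes. However, an expanding subclone would usually carry a limited set of contiguous gains and losses, rather than tiny ones scattered over every chromosome.

Most of your apparent divergence is therefore likely to be noise admitted by the threshold of 2. Reanalyse at about 6, requiring at least three to five consecutive probes and an absolute log2 ratio near 0.25, and inspect long, shallow shifts separately. Run parent against itself to measure false calls, and believe differences that reverse in a dye swap and agree with the reference profiles. I expect most of the list to disappear.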